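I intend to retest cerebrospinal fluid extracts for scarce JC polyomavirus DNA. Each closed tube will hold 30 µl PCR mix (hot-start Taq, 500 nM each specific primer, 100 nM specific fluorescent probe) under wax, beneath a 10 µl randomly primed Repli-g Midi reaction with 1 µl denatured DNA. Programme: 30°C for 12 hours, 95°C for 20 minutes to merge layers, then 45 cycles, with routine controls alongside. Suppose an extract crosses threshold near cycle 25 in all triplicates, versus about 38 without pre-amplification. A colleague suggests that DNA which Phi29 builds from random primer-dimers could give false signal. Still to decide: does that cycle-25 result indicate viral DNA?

Yes. With the routine negative controls clean, cycle 25 in all three replicates indicates JC polyomavirus DNA in the extract.

The colleague is right that Phi29 can build abundant DNA from random primers, even without template, and all of it will enter the PCR. That would matter with an intercalating dye, which reports any double-stranded DNA. Here, signal requires a product that amplifies with the two viral primers and also carries the probe's binding site between them. Primer-derived DNA is extremely unlikely to supply all three sequences in the right arrangement, let alone do so in three separate tubes with matching threshold cycles. A heavy load of irrelevant DNA would, if anything, hinder the PCR and delay the signal. The no-template tubes taken through the full programme make the same background DNA, so they already test the suggestion.

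The numbers also fit real target. The extract gives a signal near cycle 38 without any Phi29 product present, consistent with a few viral copies. Moving to cycle 25 is a gain of 13 cycles, or roughly 8,000-fold at ideal PCR efficiency, which is reasonable for 12 hours of Phi29 amplification, particularly of a small circular genome.

Record the extract as positive for JC polyomavirus DNA, with cycle 25 reflecting the pre-amplified amount rather than the original viral load.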